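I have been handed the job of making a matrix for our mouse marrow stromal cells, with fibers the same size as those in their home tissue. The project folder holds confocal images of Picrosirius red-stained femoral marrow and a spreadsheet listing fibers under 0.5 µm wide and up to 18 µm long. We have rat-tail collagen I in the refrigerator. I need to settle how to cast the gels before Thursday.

Collagen left to gel without additives forms short, fine fibers. That becomes a problem when the target has thick bundles, as bone does. There, even cold gelation falls short, and I would crowd with 8 kDa polyethylene glycol at 100% volume occupancy. My spreadsheet, though, describes fibers below half a micrometer, just what ordinary gels provide. Crowding would overshoot them. I will neutralize the collagen, set it at 37 °C as usual, and confirm the dimensions by confocal reflectance with the analysis used for the marrow.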